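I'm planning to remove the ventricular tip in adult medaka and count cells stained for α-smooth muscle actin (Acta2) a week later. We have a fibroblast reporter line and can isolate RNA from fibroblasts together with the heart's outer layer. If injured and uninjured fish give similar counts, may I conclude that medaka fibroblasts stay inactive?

You would need more evidence. In adult zebrafish, fibroblasts respond to this surgery without detectably inducing Acta2. Whether medaka share that trait is unsettled, but if they do, your counts would conceal a response. Co-stain a few uninjured and day-seven hearts for Acta2, your reporter and nuclei, using vessel walls as an uncounted positive control. If Acta2 rises mainly in labelled fibroblasts, count double-positive cells. If it rises elsewhere, leave those cells' identity open. If it stays flat, compare the activation genes periostin and fibronectin in your injured and uninjured RNA before deciding.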